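Yeast geneticists might reasonably take a tagged protein fragment, expressed at natural levels, for a passive tracer. Yet one used to follow prion aggregates can erase the size difference between mutant and normal strains, possibly by attracting the helper proteins that break aggregates apart.

Similarly, electrodes used to count connections in brain slices can find too few, possibly because they leak transmission-suppressing solution before recording starts. Nothing looks wrong with the traces. Each tool reaches all the samples and may modify them, leaving no untouched reference.

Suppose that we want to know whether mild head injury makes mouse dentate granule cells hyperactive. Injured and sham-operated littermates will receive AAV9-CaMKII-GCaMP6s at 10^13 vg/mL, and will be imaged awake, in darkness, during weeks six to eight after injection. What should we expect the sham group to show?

The shams carry the indicator just as the normal yeast carry the tracer, so they too are treated animals. This particular probe is known to push activity upwards. Shams may therefore be hyperactive themselves, which could conceal an injury effect or make bursts seem normal.

Indeed, expect seizures. High viral expression of GCaMP6s or jGCaMP8s in granule cells can produce generalized attacks, with a peak in just this interval, while GCaMP6f delivered in the same way scarcely ever does. Give up some sensitivity and use GCaMP6f. Before injuring any animals, establish the lowest workable dose over eight weeks with implants in place, and record EEG weekly, since short imaging sessions can miss seizures.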